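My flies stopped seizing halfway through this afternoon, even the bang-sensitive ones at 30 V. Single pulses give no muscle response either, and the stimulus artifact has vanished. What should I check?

The stimulus almost certainly isn't reaching the fly. Losing the artifact along with the responses points to an open circuit or a dead output, and my first bet is the stimulus isolator's battery, if it has one. Work through these in order, switching the output off before handling the leads.

1. Check the isolator's power. Replace or recharge the battery, since a tired one can read normally without a load. Check the fuse and make sure nobody has knocked the output, range, duration or mode switch.

2. Measure the output. Send long pulses, say 5 V for a second, into a multimeter at the isolator terminals, then at the electrode holders. This is the quickest way to locate the fault, and the pulses need to be long because a meter will miss your usual ones.

3. If voltage reaches the terminals but not the holders, replace the leads. They often break inside the insulation near a clip or solder joint, so wiggle them while testing continuity.

4. If there is nothing at the terminals, trigger the stimulator manually. If that works, check the trigger cable and restart the acquisition software. Otherwise, swap in a borrowed isolator, then a stimulator.

5. If voltage reaches the holders, look at the electrodes. Dried hemolymph or oxide can insulate tungsten, so clean, re-etch or replace them, and make sure both are firmly clamped and penetrate the head without touching each other.

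6. If the fly visibly twitches but the trace stays flat, turn to the recording side. Reseat the abdominal reference and check the amplifier's power and channel selection.

Once the artifact returns, confirm giant fiber responses with single pulses in a fresh fly, then seize a fresh bang-sensitive one before resuming. Turn the voltage back down first, since you will now be delivering all of it.

Treat every negative since the last confirmed response as untested, and be wary of thresholds measured shortly before the failure, because a fading battery can inflate them.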